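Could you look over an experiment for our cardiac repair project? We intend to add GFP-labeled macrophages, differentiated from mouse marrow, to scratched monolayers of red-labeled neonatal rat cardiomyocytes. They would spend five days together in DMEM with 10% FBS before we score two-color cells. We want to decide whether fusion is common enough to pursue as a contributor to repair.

A near-empty double-positive gate could lead you to dismiss fusion when you have tested just one medium. With a rat lymphatic endothelial line, differentiated mouse marrow gives considerably more double-positive cells as a fraction, around a tenth, once BSA replaces serum. Whether cardiomyocytes respond that way is an open question, so build in a comparison.

Let mixed and cardiomyocyte-only cultures attach overnight in 10% FBS, make your scratches, and rinse three times with DPBS. For the next five days, keep half in 10% FBS and half in serum-free, low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA.

Using Hoechst and a viability stain, count live cardiomyocytes and double-positive cells per well. Inspect 50–100 of the latter beside the starved monoculture. Cardiomyocytes can already be binucleate, so require both colors throughout the cytoplasm as well as multiple intact nuclei. Red vacuoles suggest engulfed debris.

If vacuoles predominate or only the percentage rises, score verified hybrids and try a shorter withdrawal. If BSA increases the count and most cells qualify, run the repair model in it.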